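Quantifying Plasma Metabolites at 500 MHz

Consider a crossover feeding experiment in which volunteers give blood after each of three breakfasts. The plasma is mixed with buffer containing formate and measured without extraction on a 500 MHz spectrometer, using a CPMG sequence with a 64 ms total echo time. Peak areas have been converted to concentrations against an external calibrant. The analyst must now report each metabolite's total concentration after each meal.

These concentrations can run low because CPMG suppresses protein-bound signal. Fast-exchange binding also broadens each peak, revealing its loss. Calculate broadening as the metabolite's sample linewidth minus its matched protein-free linewidth, then subtract the corresponding formate difference to remove shimming effects.

At 600 MHz and 80 ms, multiply each concentration by approximately 1 + 0.567 × broadening in Hz. These different settings require recalibration. Titrate 0–18 g/L albumin into about 6 mM TSP containing formate, and regress the protein-free-to-observed TSP area ratio against broadening. Read each multiplier from that line, and check against methanol extracts.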